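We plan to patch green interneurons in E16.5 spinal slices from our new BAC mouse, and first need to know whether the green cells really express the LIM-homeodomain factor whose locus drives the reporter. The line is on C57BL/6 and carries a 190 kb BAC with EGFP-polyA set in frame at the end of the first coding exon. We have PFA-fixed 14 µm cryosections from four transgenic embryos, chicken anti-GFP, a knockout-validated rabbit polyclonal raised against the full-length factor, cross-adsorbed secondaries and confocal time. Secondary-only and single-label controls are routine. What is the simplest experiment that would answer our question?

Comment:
We could double-stain tomorrow and count how many green cells have a factor-positive nucleus, so let's consider whether that count could mislead us. A 190 kb BAC can lack distant enhancers or respond to its insertion site, and EGFP can linger after the gene switches off. Those are exactly the mismatches the staining should expose, and we are happy provided the sections match our E16.5 recording region. Crowded cells might create false overlap in 14 µm sections, but confocal planes with a nuclear counterstain will separate them.

What does our transgene actually make, though? EGFP sits in frame at the end of the first coding exon, so the product should be the factor's N-terminus fused to EGFP. Our rabbit polyclonal was raised against the whole protein and may well recognise that piece. If so, every green cell carries antigen simply because it is green, whether or not its own gene is active. Knockout validation cannot exclude this, since the knockout lacked our fusion, and neither can secondary-only or single-label controls. We would get beautiful agreement even from an unfaithful line.

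Could we rescue the reading by scoring only nuclear signal? Not safely, because a small EGFP fusion can enter the nucleus too. The exon's length matters more: a handful of residues might offer no epitope, whereas part of a LIM domain could offer several. We can't say that the antibody binds the fusion, but the risk bears directly on the one thing we want to know before months of patching.

So we'll do a single double stain on the existing sections, pairing chicken anti-GFP with a validated antibody whose epitope lies wholly downstream of the first coding exon, ideally in the C-terminus and distinct from related LIM factors. We'll score the fraction of green cells with positive nuclei in each of the four embryos, in the region we intend to patch. We're confident that high overlap with that antibody would reflect endogenous expression.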